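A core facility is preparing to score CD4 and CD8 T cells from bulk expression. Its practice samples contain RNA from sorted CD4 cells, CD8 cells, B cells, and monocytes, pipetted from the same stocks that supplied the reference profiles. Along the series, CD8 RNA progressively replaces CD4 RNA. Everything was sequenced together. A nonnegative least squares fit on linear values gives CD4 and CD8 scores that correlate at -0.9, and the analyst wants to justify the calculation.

A hasty verdict would call this correlation an artifact and throw away useful genes. Following the RNA from tube to estimate shows why the ordinary fit should stand.

1. Let X_gc be the expression of gene g in stock c, and let f_c be that stock's contribution. Transcripts add when stocks are mixed, so the measured expression is Y_g = Σ_c f_c X_gc + e_g, where e_g is measurement noise. This addition holds on the linear scale.

2. Contributions cannot be negative. We therefore estimate them by minimizing Σ_g (Y_g − Σ_c f_c X_gc)² subject to f_c ≥ 0.

3. A tumor would add another term, T_g, for expression that the references do not explain. To see its effect, hold total T cell signal and the other contributions fixed, and define d_g = X_g,CD4 − X_g,CD8. Away from the zero bounds, the extra term shifts the CD4 estimate by Σ_g d_g T_g / Σ_g d_g², and shifts CD8 equally in the opposite direction.

4. Similar references make the denominator small, so one huge T_g can transfer a great deal of signal. Trimming high reference values cannot reliably catch it, because T_g is absent from the reference. That is why, in tumors with r ≤ -0.3, one removes the union of each tumor's most expressed signature gene and refits until r exceeds that heuristic cutoff.

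5. These tubes contain only the stocks that defined X. There is no additional source of transcripts, so T_g is zero and the shift vanishes. The pipetting itself makes CD4 fall as CD8 rises, and a correct fit must reproduce that pattern.

The analyst should keep the gene set and the existing estimates, plot each subset's score against its pipetted amount, and report the agreement. Each coefficient tracks its own cell type across the series, although their quotient is not a ratio of cell numbers.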